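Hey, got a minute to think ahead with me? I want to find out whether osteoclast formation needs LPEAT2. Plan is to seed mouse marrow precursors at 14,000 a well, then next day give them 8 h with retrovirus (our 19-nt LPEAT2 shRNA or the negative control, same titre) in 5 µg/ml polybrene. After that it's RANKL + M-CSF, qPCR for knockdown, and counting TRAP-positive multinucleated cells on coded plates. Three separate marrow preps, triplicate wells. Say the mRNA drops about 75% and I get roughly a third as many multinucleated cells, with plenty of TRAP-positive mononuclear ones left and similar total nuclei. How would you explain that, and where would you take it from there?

I'd start with what the cells still manage to do. Similar total nuclei argues against death or poor proliferation leaving them too sparse to meet, and plenty of TRAP-positive mononuclear cells means they've begun differentiating. So the nuclei are there, but fewer end up sharing a cell. That points me towards fusion, or the migration and adhesion just before it. LPEAT2 reacylates lysophospholipids, including lysophosphatidylethanolamine, so altered membrane composition is a plausible link.

Could the infection itself do this? Virus and polybrene can disturb marrow precursors, but the control gets the same exposure, and I'd need a large difference between matched preparations to explain a threefold drop. That seems unlikely.

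I take the single hairpin more seriously. It could suppress another transcript through its seed sequence, and neither the qPCR nor three marrow preps would reveal that. It doesn't undermine the phenotype, but it keeps the gene assignment provisional. I also wonder about partial differentiation, since TRAP comes on fairly early. Cells could be TRAP-positive yet short of fusion machinery, which would change where LPEAT2 acts while leaving it important for osteoclast formation.

My reading would be that LPEAT2 is probably needed for efficient multinucleation, most likely at or just before fusion. With a quarter of the mRNA remaining, I couldn't say whether the requirement is absolute. I'd next use a second, non-overlapping hairpin and rescue with shRNA-resistant LPEAT2, alongside a catalytically inactive version. I'd also score the fraction of nuclei in multinucleated cells, add a later time point to distinguish delay from block, and measure Nfatc1, Ctsk, Dcstamp and Ocstamp. If rescue works and those markers hold up, I'd move to live imaging of fusion, phosphatidylethanolamine species and surface exposure, and then resorption.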